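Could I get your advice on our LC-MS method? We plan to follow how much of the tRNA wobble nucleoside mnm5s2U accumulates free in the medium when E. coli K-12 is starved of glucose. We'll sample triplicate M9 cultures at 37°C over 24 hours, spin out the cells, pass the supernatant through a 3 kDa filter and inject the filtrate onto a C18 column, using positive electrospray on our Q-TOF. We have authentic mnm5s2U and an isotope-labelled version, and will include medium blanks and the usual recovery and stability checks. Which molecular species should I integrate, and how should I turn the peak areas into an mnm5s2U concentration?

The choice of ion depends on whether anything else in a starved culture could pass for free mnm5s2U. Its methylaminomethyl side chain protonates readily, so the natural candidate is [M+H]+ at m/z 304.096. M9 is rich in sodium and potassium, and this polar nucleoside elutes early on C18, so expect some adducts and suppression. Your co-eluting labelled standard should experience both in the same proportion, which makes summing adducts unnecessary.

Your filter removes intact tRNA and nucleases released by dying cells, but passes nucleotides and short oligonucleotides, which could fragment in the source. These mostly yield base and phosphate-containing ions, however, and would also have to match the authentic retention time to mislead you. The geranylated derivative could lose its geranyl group and give the same mass, but it is far more hydrophobic and would elute much later. Nucleoside released from lysed cells during the incubation really is free in the medium, so it belongs in your measurement.

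The sulfur can be lost through oxidation, which could flatten an accumulation curve, but your stability and recovery checks already address that. Sulfur also gives a natural M+2 peak of roughly five percent. That would matter for a label only two mass units heavier, and it would show up as curvature in your ordinary calibration. With a larger shift, the overlap is negligible.

I am confident that conventional isotope dilution will serve you here. Integrate m/z 304.096 within about 10 ppm at the standard's retention time, together with the corresponding protonated labelled ion, using the ribose-loss fragment at m/z 172.054 to confirm identity. Add a fixed amount of label to each supernatant before filtration, and the same amount to authentic calibrators prepared in M9. Fit the unlabelled-to-labelled area ratio against concentration, weighting by 1/x if scatter grows with signal. Then read each sample from that line, correct for any dilution not shared by the calibrators, and report the molar concentration in the medium at each time.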